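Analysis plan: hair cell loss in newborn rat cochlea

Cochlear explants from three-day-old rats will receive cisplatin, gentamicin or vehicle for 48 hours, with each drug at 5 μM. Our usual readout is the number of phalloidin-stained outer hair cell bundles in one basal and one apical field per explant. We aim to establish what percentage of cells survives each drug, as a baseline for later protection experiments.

A bundle will count as a survivor only if it is attached to a cell body. Cisplatin can decapitate hair cells, leaving surface bundles that still stain and so inflate survival. In neonatal mouse explants at this exposure, expect roughly 7% of cells to be affected, against about 2% with gentamicin, for which bundles alone can suffice. Those rates may not transfer to rats, so we will measure our own.

1. All explants will be labeled for myosin VIIa alongside phalloidin.
2. We will collect stacks from bundles through cell bodies over 220 μm, located 20% of the way from each end, and analyze the two regions separately.
3. Using individual planes, we will tally bundles with bodies, bundles without bodies, and bodies without bundles. The last group may be alive and will be reported separately.
4. Intact survival will be 100 × mean treated count / mean vehicle count, using only bundles with bodies in every arm.

Each arm's fraction of bundles lacking a body will show whether surface counts are adequate for later rat work.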